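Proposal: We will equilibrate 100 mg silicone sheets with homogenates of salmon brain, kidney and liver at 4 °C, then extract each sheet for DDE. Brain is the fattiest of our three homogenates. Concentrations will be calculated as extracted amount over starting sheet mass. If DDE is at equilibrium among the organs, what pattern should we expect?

Review: The calculation credits everything recovered to one source. When a second source feeds the same total, the named one is overstated. Microbiologists who infer benzene breakdown from nitrite can see apparent degradation before any occurs, probably because other microbes make nitrite while consuming vitamins.

Your second source is absorbed lipid, which brings its own DDE. Expect inflated values, and possibly a false departure from equilibrium.

Do not assume that brain will be worst. Uptake is tissue-specific but does not track fat content. Sparse marine mammal data put the gain near 0.3% in brain and 0.6% in the leaner kidney. Salmon may rank differently, so allow for twofold differences and measure them. Weigh each clean, dry sheet on a microbalance, then wipe, briefly rinse, dry and reweigh it after exposure. Divide its concentration by 1 + Kf, where f is its own fractional gain and K is the lipid/silicone partition coefficient, roughly 23 if unknown.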